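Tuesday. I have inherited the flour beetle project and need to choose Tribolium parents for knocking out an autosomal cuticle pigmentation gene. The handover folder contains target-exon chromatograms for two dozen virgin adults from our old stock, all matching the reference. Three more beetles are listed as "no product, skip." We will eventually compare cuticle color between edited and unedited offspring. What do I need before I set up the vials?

A chromosome lacking a primer site contributes nothing to a chromatogram. My tidy traces could therefore come from beetles with one normal copy and one old deletion, whose offspring might look edited without any injection. The skipped three might lack both copies.

I'll rerun those with an unlinked control and an adjacent exon. Repeated target failure in otherwise amplifiable DNA would point toward deletion. More importantly, each parent, male or female, needs a validated qPCR comparing the target with a single-copy autosomal gene. Around 0.5 means a carrier. I'll accept only beetles around 1.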